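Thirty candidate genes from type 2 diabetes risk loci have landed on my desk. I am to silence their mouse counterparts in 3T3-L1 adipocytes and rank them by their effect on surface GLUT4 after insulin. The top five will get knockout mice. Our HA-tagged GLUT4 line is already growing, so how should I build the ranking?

A ranking needs effect sizes that follow the cell's own GLUT4, and I can't assume the HA line provides them. In one 3T3-L1 reporter line, knockdown responses are generally smaller and bear little relation to endogenous ones, although overexpression is slight and both fractionation and Akt inhibitor sensitivity look normal. Lowering my hit threshold wouldn't repair a scrambled order.

Also, a risk gene might act by changing how much GLUT4 there is. A surface/total ratio from a foreign promoter would conceal that.

I'll therefore transfect parental cells. They get 2 h in serum-free, bicarbonate-buffered medium and 20 min with 0, 0.5 or 100 nM insulin. Next come live staining with 10 µg/ml LM048 (2 h, 4°C), 4% paraformaldehyde and fluorescent anti-human secondary. Total GLUT4 gets its own column, so I can distinguish abundance hits from trafficking candidates.

The HA line can help later if it reproduces parental responses to Rab10 and Trarg1 siRNA side by side, though it won't get to veto a gene. The parental ranking will decide the five mice.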